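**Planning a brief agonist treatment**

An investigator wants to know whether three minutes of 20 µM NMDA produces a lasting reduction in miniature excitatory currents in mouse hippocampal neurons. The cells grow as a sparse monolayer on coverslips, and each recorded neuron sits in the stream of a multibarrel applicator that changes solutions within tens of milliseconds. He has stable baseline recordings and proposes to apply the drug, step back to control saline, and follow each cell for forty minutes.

Returning directly to saline is appropriate. Washout becomes a concern in acute slices from young adult animals, where bath NMDA can leave some cells irreversibly depolarized. The likely explanation is that slow chamber exchange and retention in tissue prolong receptor activation. In that preparation, an immediate five-minute application of 100 µM APV is used to end the stimulus.

These neurons lie exposed in a rapidly switched stream. There is no thickness of tissue to hold NMDA, and the control barrel removes it in a tiny fraction of the treatment time. An antagonist step is therefore unnecessary.

The investigator should proceed as proposed, keeping the control stream running after the switch. He should detect events with the same criteria throughout, track access resistance, and compare each cell's late amplitude and frequency with its own baseline. Sister coverslips switched between two saline barrels provide a control for elapsed time and mechanical disturbance. Each recording should use a fresh coverslip, so that no neuron has encountered NMDA before its baseline is measured.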